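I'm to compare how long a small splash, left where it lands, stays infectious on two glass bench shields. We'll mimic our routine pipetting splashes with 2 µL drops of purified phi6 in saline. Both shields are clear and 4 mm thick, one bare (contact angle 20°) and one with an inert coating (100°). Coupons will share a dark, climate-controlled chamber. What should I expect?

Unequal light exposure can't matter in the dark. I do notice that one dose will occupy two different areas, which changes anything governed by local concentration. Virus packed onto about 2.5 mm² stays detectable longer than virus spread over 12 mm², and that would mislead me if I wanted the coating's effect apart from spreading.

But I've been asked about a splash left where it lands. Real splashes will bead on that coating too, so the higher density belongs in the answer, and I expect longer survival on the coated shield. I'll use identical drops, let them spread freely, sample until titres fall below detection, and report each survival time with its infectious units per wetted area.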